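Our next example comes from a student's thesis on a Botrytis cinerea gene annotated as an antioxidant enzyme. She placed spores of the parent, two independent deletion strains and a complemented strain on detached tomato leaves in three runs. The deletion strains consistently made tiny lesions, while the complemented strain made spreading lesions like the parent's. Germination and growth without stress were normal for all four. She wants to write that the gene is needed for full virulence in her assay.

Data like these arise when spores germinate in a droplet, enter the leaf and kill a widening patch of tissue. The area of that patch reflects both what the fungus can do and how strongly that particular leaf resists it.

This causes trouble when a detoxification mutant looks normal on detached tomato. Such leaves can hide a defect that would be plain on attached bean, Nicotiana benthamiana or Arabidopsis, and you would need to test several hosts together before dismissing the gene.

But look at her deletion strains. Their lesions are already tiny, so the assay has exposed the defect. Independent transformants agree, restoring the gene restores the lesions, and normal growth argues against general unfitness. The ordinary reading is correct.

She should subtract the droplet area from each infected area, divide by the parent's mean for that run, and compare strains while accounting for run and plant. She should also give the fraction of inoculations that formed lesions. Then she can write her sentence as planned, with no extra hosts needed.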